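A fungal mating assay is supposed to measure how often cells fuse. Each parent resists a different drug, and colonies resisting both are counted. But certain mutants fuse well and still give few colonies, probably because their fusion products fail to grow. Any test that demands a second event can overlook the first.

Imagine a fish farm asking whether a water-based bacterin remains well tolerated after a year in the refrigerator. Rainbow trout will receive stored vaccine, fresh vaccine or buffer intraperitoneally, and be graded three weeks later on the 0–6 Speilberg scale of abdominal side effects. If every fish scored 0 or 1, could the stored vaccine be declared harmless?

This score also demands a second event, and will miss reactions that lack it. It chiefly measures adhesions, the fibrous attachments between organs, and recognises dark pigment only at grades 5–6. A pigmented trout without adhesions is thus like a fused cell without a colony. Such fish can be common after plain bacterin, perhaps around half at three weeks, although the evidence is slim. Low grades would establish only that adhesions were minimal at that time.

To say more, the farm should grade pigmentation and adhesions separately as none, single, moderate or extensive, checking the fat under the injection site. It should also seek two things that all these scores omit: abdominal fluid, recorded at necropsy, and microscopic deposits of the clotting protein fibrin, stained with martius scarlet blue and compared with those in controls.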